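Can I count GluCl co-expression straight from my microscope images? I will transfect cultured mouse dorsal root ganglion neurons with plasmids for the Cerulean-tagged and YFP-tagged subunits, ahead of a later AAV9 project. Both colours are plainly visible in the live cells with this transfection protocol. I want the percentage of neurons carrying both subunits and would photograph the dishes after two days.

Yes, use native fluorescence. These tags become hard to count in fixed ganglion sections after delivery by two short-CAG AAV9 vectors, where RNAscope may be needed. Your transfected cells have plainly visible tags, so that difficulty does not apply. Moreover, neither anti-GFP nor the shared eGFP probe distinguishes Cerulean from YFP. Image the colours separately, set background with untransfected neurons, and check bleed-through with single-plasmid dishes. Then divide the number of double-positive neurons by all neurons counted and report that percentage for each culture.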